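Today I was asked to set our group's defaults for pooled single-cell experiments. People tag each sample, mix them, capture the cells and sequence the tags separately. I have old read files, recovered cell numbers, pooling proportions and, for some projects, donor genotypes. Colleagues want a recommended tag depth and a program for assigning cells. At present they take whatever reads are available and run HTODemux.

My instinct is to recommend generous depth, but accuracy can peak and then fall. With thousands of counts per cell, HTODemux and GMM-Demux may throw out singlets as doublets. I'll propose demux_tags or deMULTIplex2 and about 100 counts, allowing more for noisy libraries.

Each run also needs an independent expectation: D × (1 − Σp²), with p the pooling shares. For 10x, D is 0.8% per 1,000 recovered cells, halved on high-throughput chips.

The evidence is sparse, and antibody tags may differ from lipid ones, so I'll test our archives. Two callers will see identical barcodes at full depth and at several triplicate subsamples spanning 0.1% to 50%. If doublets outgrow expectation, I'll suspect the software before the staining. Where donors differ, consensus genotype calls can settle it. Any resequencing means checking again.

I also want warnings for too few doublets and too many unassigned cells. Anyone choosing hashSolo or lowering the hashedDrops threshold could keep real doublets, while hashedDrops on its defaults could lose good singlets.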